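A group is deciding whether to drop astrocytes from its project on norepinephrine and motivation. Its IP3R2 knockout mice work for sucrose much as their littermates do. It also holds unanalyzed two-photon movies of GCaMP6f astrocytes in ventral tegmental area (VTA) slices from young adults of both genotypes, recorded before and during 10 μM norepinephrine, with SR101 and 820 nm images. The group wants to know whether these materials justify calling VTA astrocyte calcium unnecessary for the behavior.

The usual argument treats the knockout as an animal with silent astrocytes, so normal behavior makes them dispensable. Its flaw is that VTA astrocytes can release stored calcium without IP3R2, probably through other IP3 receptors. The remaining signal must be measured, and the steps follow from how it arises.

1. A deletion can only reduce a response that exists. Wild-type VTA somata respond almost universally in some hands and not detectably in others, for unknown reasons. Verify them first, turning to hippocampal astrocytes as a positive control if necessary.

2. Brightness at 920 nm rises with calcium, so picking visible cells favors strong responders. Select expressing, SR101-positive somata at 820 nm, where fluorescence is calcium-independent.

3. Fluorescence is approximately F(t) = k × g(t), where k reflects expression and optics and g reflects calcium. Taking R(t) = (F − F0)/F0 cancels k. Fix F0 before the drug, since a moving F0 would climb with a plateau and push R toward zero.

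4. Drug arrival varies among slices, and activity soon fades. Set onset where the whole field passes its baseline mean plus two standard deviations, and keep the next minute.

5. Call a soma responsive if it passes its own baseline mean plus four standard deviations. Both a tall oscillation and a low plateau can pass, so this score discards most of their difference.

6. Recover that difference from the maximum of R and its area, ΣR × Δt. Divide knockout by wild-type values and inspect the shapes. Skip peak frequency for plateaus, which lack distinct peaks.

Most knockout somata may respond, retaining around a third of the height and half the area. These expectations rest on thin evidence and may not extend to natural release, so the group must check its own ratios. A residual signal could support the behavior, and astrocyte-specific adrenergic receptor knockdown in the VTA would test their role more directly.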